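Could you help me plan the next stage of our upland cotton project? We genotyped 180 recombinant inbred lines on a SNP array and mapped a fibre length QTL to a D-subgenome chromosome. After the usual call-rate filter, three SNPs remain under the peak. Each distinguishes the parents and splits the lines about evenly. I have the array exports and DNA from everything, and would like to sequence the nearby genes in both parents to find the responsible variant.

First establish that both parents have those genes. Cotton is an allotetraploid, and a D segment can be replaced by a second copy of its A homoeologue. A probe may then report A as the other allele and still segregate perfectly.

1. Restore the markers your filter removed and sort them by physical position. Look for adjacent failures shared by one parent and the same half of the lines. Three good SNPs among them would not rule out a loss.
2. Score any such block as present or absent, and compare fibre length between the groups.
3. Amplify both parents with primers that match A and D and flank bases distinguishing them. Sanger sequence the products. Double peaks at those bases indicate both copies, while A-only peaks suggest D is missing.
4. Check a suspected loss with long reads. Relative to the chromosome average, replacement gives depths near zero for D and two for A.

The probe explanation is inferred from limited evidence, so let your traces decide. If the neighbours call normally and both copies are present at normal depth, compare alleles as planned.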